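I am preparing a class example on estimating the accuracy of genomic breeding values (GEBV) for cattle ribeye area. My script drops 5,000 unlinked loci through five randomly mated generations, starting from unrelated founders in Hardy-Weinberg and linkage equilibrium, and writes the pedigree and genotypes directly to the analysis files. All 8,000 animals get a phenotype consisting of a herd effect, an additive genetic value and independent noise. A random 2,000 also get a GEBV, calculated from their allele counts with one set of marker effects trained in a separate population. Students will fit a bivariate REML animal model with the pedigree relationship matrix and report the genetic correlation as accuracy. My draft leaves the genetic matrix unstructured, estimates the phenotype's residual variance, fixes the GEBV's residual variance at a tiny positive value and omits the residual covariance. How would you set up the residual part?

The residual in an animal model holds whatever does not follow additive inheritance through the pedigree, so the choice depends on whether your GEBV contains anything of that kind. It is a sum of allele counts multiplied by fixed weights. An offspring's value is therefore its parents' average plus a Mendelian sampling term, which is exactly how an additive genetic value behaves.

The marker effects are estimated with error, but every animal receives the same weights. Their errors are inherited along with the alleles, lowering the correlation with true merit without creating independent noise in each record. Real evaluations can acquire such noise through genotyping mistakes, wrong parents or a mixture of prediction equations. Your script writes the data directly and uses one equation, so none of those applies.

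Does the pedigree matrix describe this score well enough? Realised relationships differ from pedigree expectations, but those differences arise from the Mendelian sampling that the model already includes. Unrelated founders in equilibrium and random mating provide the appropriate base population, and thousands of unlinked loci make the normal approximation good. Choosing the 2,000 animals at random avoids selection bias.

A residual covariance would be needed if the phenotype's noise also entered the GEBV, as it can when an animal's own record helps train the marker effects. Your training population is separate and your noise is independent, so that covariance is zero. Estimating it beside a residual variance that is truly zero would put REML at a boundary and invite convergence trouble, with nothing gained for the class.

I would keep your draft, and I am confident because its constraints follow from how the data are generated. Estimate the phenotype's residual variance, leave the residual covariance at zero, and fix the GEBV's residual at a value that is tiny relative to its variance, simply to keep the matrix invertible. The genetic correlation should then match the correlation between GEBV and simulated true breeding value, within sampling error.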